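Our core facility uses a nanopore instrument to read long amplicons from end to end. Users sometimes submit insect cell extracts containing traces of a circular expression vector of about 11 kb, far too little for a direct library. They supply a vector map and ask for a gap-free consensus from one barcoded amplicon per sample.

Make the amplicon with PrimeSTAR GXL and two closely spaced primers that face each other. Even an end-to-end read cannot restore bases that back-to-back primers have overwritten.

1. Choose unique, non-overlapping sites with 5′ ends about 130 bp apart. The short product will not crowd out the long one, which covers the vector plus that span and amplifies almost as readily as an outward product.
2. Use 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and at most a few nanograms of extract in 10 µL with GXL buffer.
3. After 30 seconds at 98°C, cycle 30 times through 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes. Include an outward pair to check that long amplification works, and extend longer if needed.
4. Isolate the long band on 0.7% agarose before barcoding, because short molecules waste reads.
5. Trim the terminal oligos, build a consensus and merge its ends. Each complete read retains both primer sites internally. Variant recovery there is expected but not directly tested, so verify doubtful calls with a separate flanking PCR.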